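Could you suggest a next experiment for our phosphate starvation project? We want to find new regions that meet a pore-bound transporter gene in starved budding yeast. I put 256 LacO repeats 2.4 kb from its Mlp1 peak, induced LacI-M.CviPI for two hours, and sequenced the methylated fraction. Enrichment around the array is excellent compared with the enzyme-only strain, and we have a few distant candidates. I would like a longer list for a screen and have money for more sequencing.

Spend it on a new strain first. Your array is so near the pore anchor that it probably cannot reach most potential partners, however good the local enrichment looks. Extra reads will not extend that reach.

Reinsert it 7–9 kb from the peak, making sure no other Mlp1 site is closer, and repeat under identical conditions. You could gain several times as many distant candidates, possibly over ten times. That range is only a working guide, so run both strains together and label each count with its spacing. Prioritize shared hits as the likely closest partners.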